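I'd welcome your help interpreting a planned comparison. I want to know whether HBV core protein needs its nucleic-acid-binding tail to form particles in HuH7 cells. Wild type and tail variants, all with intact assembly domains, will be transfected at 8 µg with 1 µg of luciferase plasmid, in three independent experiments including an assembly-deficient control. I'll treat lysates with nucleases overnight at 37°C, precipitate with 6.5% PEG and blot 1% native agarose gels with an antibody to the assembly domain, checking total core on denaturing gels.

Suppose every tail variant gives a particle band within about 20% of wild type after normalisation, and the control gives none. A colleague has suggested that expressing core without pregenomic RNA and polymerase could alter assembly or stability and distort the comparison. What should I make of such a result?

You should take it to mean that the tail sequences you removed or altered are not needed for core to form particles in HuH7 cells. If the series includes a complete tail deletion, that conclusion covers the tail as a whole.

Your colleague's suggestion would matter if core needed pregenomic RNA or polymerase to assemble, or if leaving them out made the variants look artificially like wild type. However, the assembly domain, roughly the first 140–149 residues, carries the contacts that form dimers and join them into shells. Core assembles without either viral partner, and empty capsids are abundant even during normal replication. Wild type and variants are also tested under the same conditions, and your wild-type band would show directly that those conditions support assembly. Adding the two partners would bring in packaging and reverse transcription, which do depend on the tail, but those are separate from whether a shell can form.

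The readout suits your question. The antibody recognises a domain that all the variants retain, so detection does not depend on the tail. The missing band in the assembly-deficient control, with its protein present on the denaturing gel, shows that unassembled core does not produce the signal. Luciferase accounts for transfection efficiency, and total core shows whether high expression is compensating for poor assembly. The particles also have to survive overnight nuclease treatment at 37°C, precipitation and electrophoresis, so seriously unstable ones would give weaker bands.

A spread of about 20% across three experiments is ordinary for this kind of blot, and I would not rank the variants within it. You can report that the tail variants form capsid particles at approximately wild-type levels in HuH7 cells, without other viral components.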